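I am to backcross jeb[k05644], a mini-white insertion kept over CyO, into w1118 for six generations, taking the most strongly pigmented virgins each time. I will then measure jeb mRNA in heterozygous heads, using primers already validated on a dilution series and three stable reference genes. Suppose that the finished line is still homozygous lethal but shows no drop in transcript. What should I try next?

Most people would blame the qPCR, but validated primers and stable references make that a poor first suspect. I am more interested in the fact that I would be choosing by a marker while its chromosome is free to recombine. A marker reports any copy of itself. If two copies have been travelling together, crossing over parts them, and always taking the strongest signal favours the louder one, wherever it sits.

Here the signal is eye pigment, and this stock can yield two insertions. The orange one is in jeb, and the red one is elsewhere. My selection could leave me with red alone, and I would wrongly decide that the allele spares the transcript. Lethality is no reassurance, because both derivatives die as homozygotes. The wrong line can even have about a third more jeb mRNA, for unknown reasons.

So my next experiment is a PCR from the transposon into flanking jeb sequence, beside a transposon-internal reaction and a genomic control, with both parental stocks included. If the junction is missing, I restart from the balanced stock, found a line from every shade, and genotype the founders after they breed. Once junction-positive carriers give just one shade, I will genotype again and repeat the qPCR, looking for a fall of only about a quarter.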